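Two yeast daughters born the same size wait about equally long before committing to division, even if one grows moderately slower. The slower one gains less volume. A screen based on volume gained will therefore report that it lacks a brake on division, although its timing is normal.

Brain imagers meet a similar trap. Smoothing an image within anatomical borders pools fewer voxels, or volume elements, than unrestricted smoothing of equal width. Where pooling lowers the accuracy score, anatomy can be praised for what lighter smoothing achieved. In both cases, an unexamined quantity moves the result.

**Exercise**

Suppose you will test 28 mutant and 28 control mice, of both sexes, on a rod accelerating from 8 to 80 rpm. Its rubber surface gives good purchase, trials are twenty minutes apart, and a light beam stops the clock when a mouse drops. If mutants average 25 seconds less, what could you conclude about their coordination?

**Solution**

The outcome is a total with two contributions. Whenever groups differ in the overlooked contribution, they seem to differ in the one under study. Here fall time stands for volume gained, keeping pace for division timing, and passive riding for growth rate or the amount of pooling. Controls that cling through more revolutions could supply all 25 seconds, leaving mutants wrongly labelled uncoordinated. You could report poorer performance, but could not separate coordination, grip and motivation.

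The imager can match away the extra quantity. Here it may be the phenotype, and ending trials at the first passive rotation would hide it. Instead, note that moment, count rotations, and continue to the fall or 300 seconds. Walking time runs to the first rotation, or to the trial's end if there is none. Subtract it from the total to get remaining time, and analyse both by genotype and sex, with trials as repeated measures. Seconds lost from walking fit a coordination deficit, whereas seconds lost afterwards, with fewer rotations, suggest a deficit in holding on.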